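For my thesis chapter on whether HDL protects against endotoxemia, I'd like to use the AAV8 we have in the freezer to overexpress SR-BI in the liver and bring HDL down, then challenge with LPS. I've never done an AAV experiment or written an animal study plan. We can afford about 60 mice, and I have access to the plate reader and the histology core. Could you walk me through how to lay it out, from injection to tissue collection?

I'd run two small pilots, then compare SR-BI and control vector, each with saline, LPS, or LPS plus steroids. Mouse adrenals rely on HDL cholesterol, so hepatic SR-BI overexpression can blunt the corticosterone response, which could look like lost HDL protection. Use 8 to 10 week old C57BL/6 mice of one sex, since AAV8 transduces male livers better.

1. Check the vector's titer and promoter (ideally liver-specific TBG), and obtain a matched null AAV8. Avoid repeated thawing.
2. Get animal and biosafety approval, agreeing on monitoring and humane endpoints with your veterinarian. Arrange tail vein training, because missed injections are a common failure.
3. Pilot the vector in 12 mice, three each at 1e10, 3e10 and 1e11 genome copies in 100 µL, plus three given the top dose of null. At two weeks, choose the lowest dose that reduces HDL cholesterol by about 70% or more by enzymatic assay. Check adrenal lipid with Oil Red O, since depletion after AAV is uncertain.
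4. Pilot intraperitoneal O111:B4 LPS in eight mice at 1 and 5 mg/kg, aiming for moderate illness. Keep one lot throughout.
5. Randomize the remaining 40 within cages, with four saline, eight LPS and eight LPS plus steroid mice per vector. This detects differences of about 1.5 standard deviations between LPS groups, but is too small for survival comparisons.
6. Inject vector on day 0, confirm HDL on day 14, and challenge on day 21, at the same morning hour for every batch. At challenge, give the steroid groups 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously (sepsis doses, which may need adjusting), and the others vehicle.
7. Take a small bleed at 90 minutes for TNF, and record temperature and blinded clinical scores every two hours.
8. At six hours, collect cardiac blood under terminal anesthesia for IL-6, corticosterone, ALT and urea. Choose 18 to 24 hours instead if organ injury is your main question.
9. Freeze liver for an SR-BI blot, and fix liver, lung and kidney in formalin for 24 hours. Save adrenals for frozen sections and Oil Red O.

Name one primary outcome beforehand, such as IL-6. Judge steroids against each vector's own LPS plus vehicle group. They suppress inflammation directly, so blame the adrenals only if lipid and corticosterone are also low without steroids. Hepatic SR-BI also clears LPS, so attributing an effect to HDL itself would need a follow-up, such as apoA-I knockouts with the same adrenal checks.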